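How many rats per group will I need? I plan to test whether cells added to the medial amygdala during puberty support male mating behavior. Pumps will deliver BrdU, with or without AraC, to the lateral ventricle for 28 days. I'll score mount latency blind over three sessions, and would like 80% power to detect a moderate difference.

Best answer: Your calculation assumes that a treatment released in one compartment arrives in a distant one. When a compound is lost along the route, little may arrive, and replication can't compensate for an absent dose.

Here the route runs from the ventricle out to the amygdala. Even a huge experiment could show unchanged mating and wrongly suggest that the new cells are dispensable.

Limited evidence in rats indicates that ventricular BrdU and AraC work mainly near the ventricles, neither labeling nor reducing new medial amygdala cells. Clearance is probably why. Before fixing group sizes, run an AraC-versus-vehicle pilot with daily intraperitoneal BrdU in both groups and none in the pumps. Count the amygdala and a periventricular nucleus, calculating knockdown for each as 1 − (mean AraC count ÷ mean vehicle count). Size the behavioral study only once you have a route that demonstrably lowers the amygdala count.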